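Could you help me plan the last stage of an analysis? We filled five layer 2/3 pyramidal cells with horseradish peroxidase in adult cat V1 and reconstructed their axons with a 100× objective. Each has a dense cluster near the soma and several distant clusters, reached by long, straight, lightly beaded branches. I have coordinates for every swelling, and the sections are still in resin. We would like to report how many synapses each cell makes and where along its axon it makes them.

Most people would start by calling every swelling a synapse. That serves well inside clusters, but it inflates the number on the connecting branches about 1.8-fold. Only around half of the swellings there are synaptic, with the others typically containing mitochondria but no vesicles. Your tracing shows that those branches have fewer beads, yet it cannot show that each bead is also less likely to be a contact.

1. Assign every swelling to either a branched, bouton-rich cluster or a straight linking segment. Keeping these counts apart is the most important step.

2. Record swelling diameters and the smallest size you accepted. Many linking swellings are tiny, so your cutoff probably affects the conversion.

3. Calculate S = N × p for each compartment, where N is the count and p is the synaptic fraction. Use 1 for clusters and 0.55 for links. For example, 3,000 cluster swellings and 400 linking swellings would give 3,000 + 220 = 3,220 synapses. Do this whether or not a link is myelinated, since the shortfall is not known to be limited to myelinated ones.

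4. Recalculate with linking fractions of 0.4 and 0.7. In the example, that gives 160 to 280 linking synapses. The cell's total changes little, but your account of where its synapses lie changes more. The evidence behind the factor is thin, so the real uncertainty could be larger.

5. Use your resin sections to check it if you can. Choose swellings under the light microscope from both compartments in several cells, spanning all counted sizes. Follow each completely by serial electron microscopy, looking for vesicles and a postsynaptic density. Divide the synaptic swellings by all those examined, and compare cells before pooling.

6. Adjust numbers only. Linking synapses appear to have postsynaptic densities similar in size to cluster synapses, which gives no reason to call them weaker, although anatomy does not establish physiological strength.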